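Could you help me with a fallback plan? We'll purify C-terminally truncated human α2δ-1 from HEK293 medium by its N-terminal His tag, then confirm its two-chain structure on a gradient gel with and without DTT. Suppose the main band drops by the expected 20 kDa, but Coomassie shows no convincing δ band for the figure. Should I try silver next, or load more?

In that event, your whole case for a second chain would be the changed position of the first. A band's position reports how a molecule travels through a gel, and a treatment can change that without removing anything. Opening disulphides usually slows a single chain, which makes speeding up look decisive, but the rule has exceptions.

Here you would be crediting the drop to departing δ, and so overestimating cleavage. A more sensitive stain might reinforce the mistake by making a trace of δ look substantial.

Soluble truncated α2δ-1 from HEK293 cells can run about 20 kDa lower after reduction while remaining mostly one chain. Nobody knows why, and neither the direction nor the size of the drop establishes processing. Your next experiment should be a blot of both lanes with a δ-specific antibody, since your His tag stays with the large band either way. Signal in the reduced main band means uncleaved protein. Also incubate an aliquot with 10 mM DTT overnight at 4 °C, desalt it, and compare it with unreduced material by MALDI-TOF. Cleaved protein should lose about 11 kDa plus glycans, whereas uncleaved protein keeps its mass to within about 0.1 kDa.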